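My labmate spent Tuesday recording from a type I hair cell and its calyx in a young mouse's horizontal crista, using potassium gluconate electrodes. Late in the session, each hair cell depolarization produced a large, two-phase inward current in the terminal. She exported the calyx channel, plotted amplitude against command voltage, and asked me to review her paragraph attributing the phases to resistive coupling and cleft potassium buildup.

Most people would first add a glutamate antagonist, but K+ driven out of an unsealed pipette also gives a graded, two-phase response that resists blockers. She should instead retrieve the simultaneous, unsubtracted hair cell channel and keep only sweeps where membrane capacitance and voltage-gated currents persist. That matters most. Next, she should compare the calyx jumps at onset and offset, and fit its relaxation to a direct +10 mV step. Equal jumps and a time constant matching the evoked response point to ejected K+. Without the hair cell channel, she cannot claim transmission.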